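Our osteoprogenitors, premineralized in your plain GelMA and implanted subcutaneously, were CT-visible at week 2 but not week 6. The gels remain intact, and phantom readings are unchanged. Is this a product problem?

Probably not. With intact gels and a stable phantom, the likeliest explanation is that the preformed mineral dissolved or was resorbed. Without an osteoinductive factor such as BMP-2, mineral in these implants can be visible for about three weeks and largely gone from about week 5. Culture mineral is often poorly crystalline, and plain GelMA provides little bone-forming stimulus once the osteogenic medium is gone. Poor cell survival in a slowly vascularizing gel can compound this.

First, compare raw gel intensities at both dates, since a modest loss can take faint mineral below your threshold. Then halve a few explants for a calcium assay and undecalcified von Kossa staining, comparing with week 2 or preimplantation samples if available. Low calcium confirms real loss, whereas retained calcium calls for a higher-resolution ex vivo scan. TRAP-positive cells on the deposits suggest resorption, and empty or TUNEL-positive cores suggest cell death.

For the next cohort, either finish measurements by week 3 or, if you need lasting mineral or bone, add BMP-2 at implantation, piloting about 1 to 2 µg per implant. Timing varies with donor and mineral load, so scan a few implants weekly through week 5. You could also move to a bone defect, or add hydroxyapatite or biphasic calcium phosphate particles, with a cell-free control because these show on CT themselves. Use thin or macroporous gels, around 1 to 2 mm thick and 5% GelMA, and keep beta-glycerophosphate at 2 to 5 mM to limit nonspecific precipitation.

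If identical constructs kept their mineral with an earlier lot, send us both lot numbers and your crosslinking conditions so that we can investigate.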